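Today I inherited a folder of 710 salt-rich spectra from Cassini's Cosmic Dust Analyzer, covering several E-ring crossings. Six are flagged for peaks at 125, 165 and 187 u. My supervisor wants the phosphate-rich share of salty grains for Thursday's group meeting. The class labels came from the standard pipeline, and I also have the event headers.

I could write 6/710, but recordings triggered by Na⁺ lack that line. Phosphate grains then apparently miss the salt-rich label, while chlorides and carbonates keep it through their clusters.

So I'll read the headers first. If my six are all impact-triggered, I'll divide by only the impact-triggered salt-rich spectra and attach an exact binomial interval. That probably leaves about a third, nearly tripling the share, with 6/710 as my low estimate.

The evidence for this loss is slim, so I'll also trim complete spectra just past Na⁺ and reclassify them.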